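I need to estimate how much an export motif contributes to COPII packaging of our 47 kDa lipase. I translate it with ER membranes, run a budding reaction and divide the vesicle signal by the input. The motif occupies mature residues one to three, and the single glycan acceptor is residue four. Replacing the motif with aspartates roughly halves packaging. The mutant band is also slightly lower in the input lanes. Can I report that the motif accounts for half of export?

Your bands arise from several events before budding. The chain enters the ER, signal peptidase cuts it, and oligosaccharyltransferase may add a glycan. Wild type can receive that glycan even though it can bind its export receptor right beside the site during translation. Acidic residues between the cut and the sequon can prevent glycosylation while cleavage stays normal. Your ratio may therefore compare proteins differing in both motif and glycan.

This has little direct evidence behind it, labs report mixed results, and some acidic mutants keep their glycan. Test yours first.

1. Build three standards: Asn4 changed to glutamine (N4Q), N4Q plus your aspartates, and N4Q plus a cleavage-blocking mutation.
2. Translate them alongside wild type and mutant, and compare samples with and without proteinase K. Use only protected bands. Precursor stuck outside the membranes can resemble glycoprotein and inflate your input.
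3. Run everything side by side until the 17 or 26 kDa marker runs off. One glycan adds 2–3 kDa, about as much as a signal peptide at 0.11 kDa per residue.
4. Assign the mutant. Comigration with N4Q and the double mutant, below wild type, means it is cleaved but unglycosylated. Running above the double mutant means it has a glycan. If the double mutant differs from N4Q, consult the uncleaved standard to distinguish failed cleavage from a charge effect.
5. Digest with Endo H. Wild type should fall to about the level of an unglycosylated mutant, which should stay put. A mutant that shifts down was glycosylated.
6. If the glycan is missing, confirm that N4Q still binds the receptor and is packaged. Then measure packaging of N4Q and the double mutant together.

That last comparison matters most, because only the motif differs. Calculate the motif-dependent fraction as 1 − (double mutant packaging ÷ N4Q packaging), and report it as applying to the glycan-free protein. If N4Q itself packages poorly, glycan loss could explain some of your original defect.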